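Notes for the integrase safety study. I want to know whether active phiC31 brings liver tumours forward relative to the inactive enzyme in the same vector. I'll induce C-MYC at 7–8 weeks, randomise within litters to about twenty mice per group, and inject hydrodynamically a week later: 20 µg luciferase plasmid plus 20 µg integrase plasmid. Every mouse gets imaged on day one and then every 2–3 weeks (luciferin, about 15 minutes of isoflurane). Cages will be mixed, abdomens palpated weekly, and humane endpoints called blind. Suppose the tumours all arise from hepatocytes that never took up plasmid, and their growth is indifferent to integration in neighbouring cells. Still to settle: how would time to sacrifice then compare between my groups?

Let's draw the two groups side by side and mark what differs. Both get C-MYC induction at the same age, the same hydrodynamic injection, 40 µg of DNA and the same imaging schedule. We change only whether the integrase works.

We might worry that the backbone, reporter, luciferin or repeated isoflurane shifts tumour latency. The injection itself could well do so, since it injures the liver and prompts regeneration while MYC is on. But we have written all of those in both columns. They can move both survival curves, even substantially, without separating them.

One exposure does become unequal, because integration should keep luciferase expression higher for longer in the active group. Could that provoke enough inflammation to promote tumours nearby? We would need sustained injury across a meaningful part of the liver. Stable expression is usually confined to a small minority of hepatocytes, and luciferase is generally well tolerated there, so this is unlikely to compete with a driver as strong as MYC. Brighter images also won't bring sacrifice forward, since we call that blind on humane criteria.

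Now we trace how active integrase could speed things up. It could cause an insertion or rearrangement in a cell that founds a tumour, but we have supposed that those cells never received plasmid. It could act through modified neighbours, but we have also supposed that tumour growth is indifferent to integration in them. Neither route remains open.

So we expect essentially the same time to sacrifice in both groups, with overlapping survival curves and a hazard ratio near one, allowing for scatter with twenty mice each. That would show no detectable acceleration in this model, while saying little about whether an integrase-modified hepatocyte could become malignant over a longer period.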